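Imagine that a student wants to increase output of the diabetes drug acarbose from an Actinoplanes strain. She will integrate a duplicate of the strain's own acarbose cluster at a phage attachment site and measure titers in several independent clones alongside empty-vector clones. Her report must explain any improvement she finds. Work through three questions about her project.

Which step matters most? She should build a control with the native cluster fully deleted and one verified copy at the attachment site, then ferment several such clones alongside the others.

Why is empty vector insufficient? Integration alters both copy number and context. Relocation alone can boost production in Streptomyces, though not every lab finds this, so her strain needs its own test.

How should she interpret the control? If it reproduces the whole improvement, one relocated copy suffices. If it reproduces part, both changes appear to contribute. If it only restores the empty-vector titer, she should credit dosage.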